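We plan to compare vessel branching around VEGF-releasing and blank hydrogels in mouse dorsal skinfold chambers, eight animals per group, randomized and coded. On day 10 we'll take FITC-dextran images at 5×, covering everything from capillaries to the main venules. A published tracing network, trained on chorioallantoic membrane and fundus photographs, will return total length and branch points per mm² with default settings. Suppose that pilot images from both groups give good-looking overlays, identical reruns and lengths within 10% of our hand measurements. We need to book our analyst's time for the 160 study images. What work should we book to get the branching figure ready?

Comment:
Our pilot tells us that the network finds vessels, so we should ask how much of that carries over to counting branches. Identical reruns only show that the software is deterministic. Agreement on length is more useful, and it eases our worry that fluorescent vessels look too different from the training photographs. Dextran leaking around the VEGF gels could blur capillaries, but good overlays and lengths in both groups argue against a large loss. Neither concern justifies retraining.

What we have not measured is whether the junctions are real. The training images mostly show vessels spread over a thin surface, whereas our chamber contains muscle capillaries, subcutaneous vessels and larger venules at different depths. At 5×, these collapse into one picture. A capillary passing over a venule can become a branch point in the skeleton while adding no length and leaving the overlay looking perfect. Fundus photographs contain crossings too, but learning to outline them does not mean learning to separate them.

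Could coding and randomization make that error cancel? Probably not, because chance crossings rise roughly with the square of length density. If VEGF gives us 40% more vessel length, we could get about twice as many crossings, inflating the very difference we want to plot. Dividing by length would not fully remove this.

We will therefore book about two days of blinded junction scoring before the batch run. Our analyst should take one randomly placed crop from each of the sixteen animals, mark true branches, crossings and unresolvable contacts by hand, and then compare those marks with the network's calls by group. If errors are small relative to the group difference and similar in both arms, we run all 160 images on defaults. Otherwise we keep automated length and count branches manually in systematically sampled crops, so we will pencil in a week for that. Either way, the figure shows eight values per group. We think appreciable overcounting is likely, though its size remains unknown.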